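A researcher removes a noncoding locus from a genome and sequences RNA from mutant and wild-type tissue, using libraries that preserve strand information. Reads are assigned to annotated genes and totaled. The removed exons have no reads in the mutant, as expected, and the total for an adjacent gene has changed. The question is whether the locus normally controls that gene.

Polymerase continues from a promoter until it terminates. A deletion that spares a promoter, annotated or not, but removes its termination signal therefore creates a longer transcript. This holds on both strands, so even divergent neighbors can be reached.

It follows that a neighbor's count equals its own reads plus same-strand reads arriving from outside, while opposite-strand arrivals may suppress it. Totals cannot separate these effects from regulation, but position can expose them. Plot each strand's coverage through both flanking genes in both genotypes. If mutant-only signal runs into the neighbor, attribute the change to the allele and leave normal function open.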